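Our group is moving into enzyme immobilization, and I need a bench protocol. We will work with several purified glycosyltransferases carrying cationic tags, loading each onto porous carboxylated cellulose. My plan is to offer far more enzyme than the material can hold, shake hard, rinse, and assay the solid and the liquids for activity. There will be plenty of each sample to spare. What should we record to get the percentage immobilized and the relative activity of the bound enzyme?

Binding figures come from subtraction: you measure what went in and what remains dissolved, then credit the difference to the carrier. With your kind of enzyme and support, heavy loading and fast shaking remove about twice as large a share of activity as of protein. Subtracting activities therefore doubles the yield, roughly, and halves the effectiveness compared with subtracting protein. That factor applies at 1000 rpm and 150 mg offered per dry gram, where about a fifth binds, so determine your own as follows.

First, record total protein (P₀) and activity (A₀) in each loading solution. Keep using nearly pure preparations, so that protein represents enzyme.

Second, run the loading beside a tube without cellulose. Limited evidence says these enzymes survive shaking alone, but that tube says nothing about losses that need the carrier.

Third, pool the supernatant and rinses and record their total protein (P₁) and activity (A₁). Zero the protein assay on buffer shaken with cellulose, and check for precipitate, which would pass for bound enzyme.

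Fourth, measure the rinsed solid's total activity (A_obs) under the same assay conditions.

Fifth, compare A₁/P₁ with A₀/P₀ and with the control's specific activity.

Finally, work out these three quantities:

- Protein yield is (P₀ − P₁)/P₀.
- Activity yield is (A₀ − A₁)/A₀.
- Effectiveness is A_obs/[(P₀ − P₁) × A₀/P₀], which compares bound protein with an equal mass of starting enzyme.

You can reduce the drop in specific activity by shaking more gently. For one enzyme of this type it is smaller at 500 rpm than at 1000, though there is slight evidence that the higher speed yields a more active catalyst. Choose your speed after comparing activity per gram of solid.

Write this rule into the protocol: accept either yield if specific activity is unchanged, but if it drops, list both, call the activity yield apparent, and identify effectiveness as protein-based.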